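The mouse driver Cdh5-CreERT2 is meant to label the lining of blood vessels. In the placenta it also labels some trophoblast, the tissue bordering the mother's blood, probably because trophoblast expresses Cdh5 too. Anyone tracing the label can therefore mistake maternal blood spaces for fetal vessels.

When a marker is taken beyond the tissues where it earned its reputation, one cell type can be credited with what belongs to another.

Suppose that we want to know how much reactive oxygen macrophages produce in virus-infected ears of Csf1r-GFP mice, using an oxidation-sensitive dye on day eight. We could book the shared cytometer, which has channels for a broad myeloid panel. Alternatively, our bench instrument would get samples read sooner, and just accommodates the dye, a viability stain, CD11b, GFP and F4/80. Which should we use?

The smaller panel trusts GFP and F4/80 in infected skin as the embryologist trusts Cdh5 in placenta. Here the extra cells are Ly6G+, and they happen to make abundant reactive oxygen. Their output would be assigned to macrophages.

Confirming with CD68 or a cytospin would not help. These cells, though probably not of monocyte origin, can be GFP+, F4/80+, CD68+ and mononuclear all at once. They also follow the monocytes, and can predominate after day seven.

Book the shared instrument, and include Ly6C and the Ly6G-specific clone 1A8. Gate CD11b+ singlets, exclude lymphocytes, and divide Ly6C+Ly6G− from Ly6C+Ly6G+ cells before reading the dye. If possible, support the assignment with a CX3CR1 reporter, in separate mice if it also uses GFP. Report reactive oxygen for each population under its own phenotype.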